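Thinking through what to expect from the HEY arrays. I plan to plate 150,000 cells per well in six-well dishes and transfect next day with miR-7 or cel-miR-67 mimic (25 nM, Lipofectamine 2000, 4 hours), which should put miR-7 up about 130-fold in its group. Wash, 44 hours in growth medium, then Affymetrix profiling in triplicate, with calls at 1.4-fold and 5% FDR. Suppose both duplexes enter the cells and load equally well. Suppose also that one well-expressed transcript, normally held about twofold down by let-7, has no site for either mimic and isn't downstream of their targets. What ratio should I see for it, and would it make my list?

My arrays respond to this transcript's abundance in miR-7 cells relative to cel-miR-67 cells, so I need to ask what could differ between them. With no sites and no downstream connection, miR-7 has no specific route to it.

Could competition for Argonaute provide one? A 25 nM mimic can crowd out endogenous microRNAs, and weakening let-7 could raise this transcript by anything up to about twofold over untransfected cells. But my control is also a loaded duplex. With equal entry and loading, it should displace let-7 just as much, and the 130-fold rise only reflects where miR-7 started. If the transcript rose, say, 1.5-fold in both groups, I would see 1.5 divided by 1.5. To reach my cutoff, one mimic would need to remove much of let-7's repression while the other largely spared it, which my assumptions exclude. Lipofectamine stress is likewise shared, and a well-expressed transcript should sit comfortably above array background.

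I should therefore see a ratio of about 1.0, or a log2 ratio near zero, and the transcript should not make my list. It may be derepressed in both groups, but only a comparison with lipid-only or untransfected cells would reveal that.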